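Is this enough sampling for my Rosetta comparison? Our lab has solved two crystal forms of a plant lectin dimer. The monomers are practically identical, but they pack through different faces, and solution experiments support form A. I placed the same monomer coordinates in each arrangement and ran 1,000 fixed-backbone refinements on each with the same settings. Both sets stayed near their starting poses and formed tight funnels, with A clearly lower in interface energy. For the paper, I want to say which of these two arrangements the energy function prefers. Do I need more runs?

Both of your contenders started from crystallographic coordinates, so each began inside its own funnel and received the same refinement. That makes this an even comparison, and you can go ahead with it.

Sampling becomes a serious worry when someone compares a relaxed native with random-start decoys and concludes that nothing else scores better. Refinement only captures poses within roughly 3–4 Å interface RMSD of a funnel. The native is placed there, while its rivals must be hit by chance, so a deeper one can go unseen. That kind of claim needs competitors generated by replica exchange.

Your question concerns two specified arrangements, and neither had to be discovered. An unknown third basin would not change their order, so a global search would add nothing to the answer.

Plot the two distributions of interface energy, calculated as complex minus separated partners, and report their medians and spread. Then write that the function prefers A to B under fixed-backbone refinement, in agreement with your solution experiments.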